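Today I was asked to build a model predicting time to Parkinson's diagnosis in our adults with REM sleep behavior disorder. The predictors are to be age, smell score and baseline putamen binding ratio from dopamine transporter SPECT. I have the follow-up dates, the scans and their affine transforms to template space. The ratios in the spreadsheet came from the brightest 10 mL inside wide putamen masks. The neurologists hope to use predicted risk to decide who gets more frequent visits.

I should recompute the ratios before fitting anything, averaging the brightest round((10,000 mm³ / voxel volume) × DET^0.6) voxels per side. DET is each person's absolute affine determinant, going from native to template millimeters. Striata scale with only about the 0.4 power of intracranial volume, so stretching a small head to template size makes them disproportionately big. A uniform 10 mL then skims their peak and reads high. My model would mistake that for preserved terminals and could assign small-headed people too few visits. Letting the count follow registered striatal size removes much of that distortion.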